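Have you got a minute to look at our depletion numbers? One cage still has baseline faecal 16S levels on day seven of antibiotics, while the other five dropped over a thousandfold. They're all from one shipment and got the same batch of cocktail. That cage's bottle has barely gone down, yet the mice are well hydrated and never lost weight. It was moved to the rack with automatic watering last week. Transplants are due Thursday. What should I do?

Those mice are almost certainly drinking from the automatic watering system, so they've had little or no antibiotic. That explains the full bottle, steady weight and unchanged 16S. Have the facility remove or block the valve today, put on fresh cocktail, and mark the cage as bottle only so nobody reconnects it.

Count today as day zero and give them the full course. Weigh the mice and bottle daily, expecting roughly 3 to 5 ml per mouse once any initial dip passes, and check that the sipper flows now that it's their only water. Repeat the qPCR after three or four days, when it should have dropped sharply, and again at the end. If they refuse the cocktail, ask the vet about sweetening it or dosing by gavage.

Transplant the other five cages on Thursday after your usual washout, and do this cage once it's depleted. Use the same donors and preparation, ideally with aliquots from one batch if you use frozen material, and record the delay for the analysis. If everything must happen on Thursday, leave this cage out, because its intact flora is likely to resist engraftment. In either case, check that the five remaining cages still cover your treatment groups sensibly before you dose.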